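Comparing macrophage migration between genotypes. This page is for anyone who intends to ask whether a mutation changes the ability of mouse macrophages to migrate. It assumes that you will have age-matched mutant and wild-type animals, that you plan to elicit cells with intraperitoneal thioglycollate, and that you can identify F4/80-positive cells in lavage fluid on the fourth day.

A lavage count is the net result of days of arrival, departure, division and death, so it can look normal when motility is reduced. It does in HO-1+/− mice, whose macrophages underperform in transwells. The frequency of this in other lines is undetermined; start them on these steps too.

1. Give 1 mL of 4% thioglycollate intraperitoneally to elicit the cells.
2. On day 4, inject each genotype with 1.25 µg LPS in 250 µL or with PBS, by that route. LPS sharply lowers wild-type counts without clearly lowering HO-1+/− counts.
3. Lavage after four hours and compare the genotypes' PBS-to-LPS falls directly, since significance in just one proves no difference.
4. Always run a transwell on LPS-unexposed macrophages, because a blunted fall could reflect weak LPS responsiveness. Use 100,000 live cells in serum-free medium with 0.5% BSA, 5 µm pores, and 0 or 10 ng/mL MCP-1 below. Count the underside at 18 hours.

Record migration as normal only when steps 3 and 4 both support it.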